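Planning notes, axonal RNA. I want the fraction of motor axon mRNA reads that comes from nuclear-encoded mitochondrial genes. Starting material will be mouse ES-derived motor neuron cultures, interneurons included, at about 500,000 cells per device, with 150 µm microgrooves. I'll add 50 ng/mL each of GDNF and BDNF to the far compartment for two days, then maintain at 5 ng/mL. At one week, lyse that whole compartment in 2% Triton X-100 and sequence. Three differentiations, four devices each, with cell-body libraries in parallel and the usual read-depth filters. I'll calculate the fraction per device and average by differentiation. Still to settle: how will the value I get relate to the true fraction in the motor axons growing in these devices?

My first question is whose axons I'll be lysing. The 150 µm grooves and their coating select for long processes without regard to identity, and BDNF can support interneurons too. Still, motor neurons extend long axons vigorously and respond strongly to GDNF, so I expect them to dominate. These mitochondrial transcripts also serve needs common to all growing axons. As a rough illustration, if interneurons supplied a fifth of the reads and their fraction differed by 30%, a true 10% would read as 9.4% or 10.6%. A serious error needs both a large contribution and a very different composition, which seems unlikely.

The factors also influence RNA transport and metabolism, but the high dose ends days before harvest, and their effects are part of the axons I want to describe. Triton does more than open the plasma membrane: it dissolves mitochondrial membranes, releasing both surface-bound messages and mitochondrially encoded RNA. The latter belongs in a denominator of all mRNA reads, provided I keep it out of the numerator. Triton could leave some cytoskeleton-bound RNA on the coated surface, but it would have to retain a large, selective share to move a total spanning about a thousand genes. With thin axons in 2% detergent, I expect a modest effect. Nonspecific losses to plastic or PDMS should largely cancel in the ratio.

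Stray cell bodies could matter in an individual device because each holds so much RNA. The grooves should exclude nearly all of them, and I can spot exceptions by inspecting the compartment and comparing its profile with my cell-body libraries.

I therefore expect my value to be a reasonable approximation of the true motor axon fraction under these culture conditions, without a large bias in either direction. I'll keep the planned averaging and state that the samples are motor-axon-enriched and that mitochondrially encoded mRNA reads count in the denominator.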